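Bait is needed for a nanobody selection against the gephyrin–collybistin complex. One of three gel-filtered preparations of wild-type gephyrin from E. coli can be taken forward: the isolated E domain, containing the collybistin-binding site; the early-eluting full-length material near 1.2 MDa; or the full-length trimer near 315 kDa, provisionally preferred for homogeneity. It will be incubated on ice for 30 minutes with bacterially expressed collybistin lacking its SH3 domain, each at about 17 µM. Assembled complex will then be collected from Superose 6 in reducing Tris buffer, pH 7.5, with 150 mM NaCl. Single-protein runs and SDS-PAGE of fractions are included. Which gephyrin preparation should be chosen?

During the half hour on ice, collybistin lacking its SH3 domain is relieved of autoinhibition, and all three preparations offer it the binding sequence. At 17 µM each, even a modest affinity could give appreciable occupancy. The harder part comes after injection. The mixture is diluted and spends tens of minutes on the column, where any collybistin that lets go falls behind its larger partner. A complex that exists in the tube can therefore be gone by collection, unless it dissociates slowly or is readily recaptured.

What collybistin encounters differs between the preparations. The isolated E domain forms a dimer, but has no G domains to link those dimers into a larger array. The full-length trimer is held together by its G domains, and its remaining a discrete trimer suggests that its E domains are not pairing between trimers. It may thus be homogeneous precisely because it is in a closed state that assembles poorly. The 1.2 MDa material, roughly four trimers by apparent size, plausibly has both G-domain and E-domain contacts in place. It would offer paired E domains and many neighbouring sites, favouring rebinding and cooperative assembly. That is also closer to the scaffold collybistin meets at a synapse.

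The main risk is that the early material is misfolded aggregate. Early elution alone does not establish this for a protein whose function is to form lattices, and 1.2 MDa is within the separating range of Superose 6. Reducing buffer makes disulphide-linked clumps less likely, while the salt and pH are mild. The single-protein runs and gels will show whether collybistin moves into gephyrin fractions, which matters because an early absorbance peak alone would prove little. Some size heterogeneity is tolerable in a nanobody bait, whereas loss of one partner defeats the selection.

I would take forward the 1.2 MDa full-length preparation as the likeliest, though not certain, source of stable complex. Pool fractions only where the planned gels show both proteins and collybistin alone does not elute. If there are none, withhold that material from selection.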